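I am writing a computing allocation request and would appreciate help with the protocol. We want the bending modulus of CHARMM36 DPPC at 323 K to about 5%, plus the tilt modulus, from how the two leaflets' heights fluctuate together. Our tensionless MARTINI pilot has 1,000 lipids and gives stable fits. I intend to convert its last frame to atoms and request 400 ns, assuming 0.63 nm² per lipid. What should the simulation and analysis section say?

Ask for at least 1,800 lipids and considerably more time. Leaflets share their undulations only below a decoupling wavevector qd, which drops from about 1.1 nm⁻¹ in your pilot's model to 0.82 nm⁻¹ in CHARMM36. The necessary lipid count goes as 1/qd², so the pilot's success does not carry over. I would write the section as follows.

1. Set a provisional fitting limit of 0.9qd, or 0.74 nm⁻¹.

2. Justify the size by counting modes. For N lipids of area a, the side is L = √(Na/2), and the allowed wavevectors are (2π/L)√(i² + j²), with i and j integers. Your proposed box offers only 0.35, 0.50 and 0.71 nm⁻¹ under the limit. Three points cannot test a three-parameter fit, however long you run. With 1,800 lipids, L is about 24 nm, giving 0.26, 0.37, 0.53 and 0.59 nm⁻¹, plus one at the boundary.

3. Request a microsecond or more at zero tension, with a reserve for extension. Long atomistic undulations are much slower than coarse-grained ones, and that duration does not guarantee 5%.

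4. Obtain the Fourier amplitudes h₊ and h₋ of the two phosphorus surfaces, normalized to have units of length. Compute the cross-spectrum C(q) = Re⟨h₊(q)h₋(q)*⟩.

5. Determine the bending modulus κ, tilt modulus κθ and qd simultaneously from L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴]. Revise the limit using your own qd, and enlarge the system if fewer than four magnitudes remain. This check matters because the size recommendation rests on little all-atom evidence.

6. Estimate errors from disagreement between wavevectors of equal length and from sensitivity to the fitting limit. Expect κθ and qd to compensate for each other.

You should land near κ = 26 kT and κθ = 60 mN/m. Do not promise agreement with the pilot as proof of convergence, since MARTINI is about 10–15% stiffer in bending and twice as stiff in tilt.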